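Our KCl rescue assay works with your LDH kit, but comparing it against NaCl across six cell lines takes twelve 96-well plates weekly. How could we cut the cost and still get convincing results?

I would keep the cultures in 96-well plates and move just the LDH readout to 384-well plates. That cuts reagent use by about 75% without changing the biology, and twelve plates fit into three.

If you currently mix 50 µl of supernatant with 50 µl of reagent, try 12.5 µl of each and scale the stop solution to match. Spin out bubbles, then compare both formats once using the same supernatants, checking that maximum lysis stays in the linear range for every line. If your reader cannot take 384 wells, half-area plates will halve reagent use.

You can also trim the design:

- Once you have dose responses for both salts in each line, use one KCl concentration and its matched NaCl control, chosen where the curves separate most. With some triggers, such as amoebae, high NaCl also protects and can hide potassium selectivity.
- Run triplicates on three or four separate days, since independent repeats are more convincing than extra wells.
- Keep spontaneous and maximum release controls for each line in each medium, because salt can affect both.

Three media, each with challenged, spontaneous and maximum release wells in triplicate, take 27 wells per line. All six lines then fit on two culture plates with blanks, or three if you avoid the edges.

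For long-term screening, propidium iodide uptake is cheaper still if you have a fluorescence reader, and you can save the LDH kit for confirming key results.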